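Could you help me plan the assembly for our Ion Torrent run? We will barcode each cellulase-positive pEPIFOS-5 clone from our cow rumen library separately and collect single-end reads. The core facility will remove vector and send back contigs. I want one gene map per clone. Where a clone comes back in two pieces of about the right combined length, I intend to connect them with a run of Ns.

Two-piece assemblies arise when a single insert has a stretch that fails to assemble. They also arise, in rumen pEPIFOS-5 clones, when one circle holds two inserts separated by two full backbones. Both can total a little over 30 kb. Ion Torrent reads are far too short to cross a backbone, and a barcode only identifies the preparation, so your Ns could connect DNA from different organisms.

1. Send every clone with unjoinable contigs for nanopore sequencing. Tell the facility to keep the vector and assemble the complete circle.
2. Inspect individual reads for a path from one insert through a whole backbone into the other.
3. Verify the assembly with a restriction enzyme that has sites in the inserts and none in the vector.
4. While waiting, count the contig ends adjoining vector in unfiltered reads from a restreaked colony. A known single-insert control should give two. Four means you should treat the contigs as unlinked, though it cannot separate a double circle from two fosmids.

Draw one continuous map where sequence joins the contigs without vector, and two independently annotated maps where backbones divide them.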